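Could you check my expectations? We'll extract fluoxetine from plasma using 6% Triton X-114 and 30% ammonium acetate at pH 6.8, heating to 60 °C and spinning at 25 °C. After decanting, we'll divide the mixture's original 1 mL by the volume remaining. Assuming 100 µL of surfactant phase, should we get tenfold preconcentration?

Your denominator gives one name to everything left over, and such totals run high whenever something else contributes. Microscopists meet this with DNase I, a stain for unpolymerized actin that also lights up filament ends and mitochondria. Your extra contributor is salty water, so expect less than tenfold. If 100 µL of it stayed, you'd calculate fivefold and undervalue the method.

At 20–30% ammonium acetate, the surfactant can settle with aqueous liquid both above and below it, and pouring takes away only the upper layer. Count the layers in a pilot tube. If there are three, follow decanting by slowly drawing out the bottom one with a microsyringe, then measure the surfactant before adding ethanol.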